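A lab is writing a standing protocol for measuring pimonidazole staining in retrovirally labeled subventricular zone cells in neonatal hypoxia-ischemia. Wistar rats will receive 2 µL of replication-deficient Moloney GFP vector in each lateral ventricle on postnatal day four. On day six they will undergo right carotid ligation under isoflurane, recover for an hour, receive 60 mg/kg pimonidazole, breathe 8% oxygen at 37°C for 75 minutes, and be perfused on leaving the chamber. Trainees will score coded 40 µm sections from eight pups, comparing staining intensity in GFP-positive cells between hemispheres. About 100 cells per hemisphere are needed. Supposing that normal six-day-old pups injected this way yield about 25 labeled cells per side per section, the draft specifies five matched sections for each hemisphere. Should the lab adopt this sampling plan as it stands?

Five sections at 25 cells each give us about 125 cells per hemisphere, a quarter more than we need. That yield comes from normal pups, though, so we should ask whether it carries over to the ligated side.

The obvious worry is cell loss. A Moloney vector labels dividing cells, and subventricular progenitors are vulnerable to hypoxia-ischemia. If we were collecting brains a day or two later, we could not safely borrow a normal count. But ligation alone causes little injury at this age, and we perfuse just 75 minutes after hypoxia begins. Death and clearance mostly unfold over hours to days, so even cells destined to die should generally still be there to score.

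Could they be present but invisible? GFP needs oxygen to form its chromophore, but protein that has already matured stays fluorescent during hypoxia. Reduced proliferation should not matter either, because the vector went in two days before the insult. Migration over those two days is already reflected in our reference count, which comes from pups of the same age injected the same way.

Next we can ask whether the stain shrinks the usable sample. Pimonidazole is given before hypoxia, while collateral flow still supplies the ligated side, so it should reach both hemispheres. We are also measuring intensity in GFP-positive cells, so a weakly stained cell still counts. The left side is hypoxic too, which simply means our comparison measures the added effect of ligation.

That leaves ordinary variation. If counts were roughly Poisson, a total of 125 would have a standard deviation of about 11, putting 100 more than two standard deviations below the mean. Differences between injections will widen that spread, but our target is approximate. A hemisphere with 90 cells still gives a useful mean, and our comparison ultimately rests on eight paired animals.

We can be fairly confident that the normal yield applies at this early endpoint, so the lab should adopt five matched sections per hemisphere as drafted.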